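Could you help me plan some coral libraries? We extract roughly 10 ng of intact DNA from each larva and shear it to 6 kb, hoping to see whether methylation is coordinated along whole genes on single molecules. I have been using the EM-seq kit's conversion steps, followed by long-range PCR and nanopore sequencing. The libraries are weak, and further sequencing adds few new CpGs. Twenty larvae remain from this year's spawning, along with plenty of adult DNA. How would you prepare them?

The natural first move is to add PCR cycles or buy another flow cell. Neither will do much if too few different molecules reach the PCR, which your coverage plateau suggests. A likely place to lose them is the denaturation at 85 °C in 20% formamide. Heat can break DNA, and a 6 kb strand becomes unamplifiable after just one break.

I would use much more formamide and slightly less heat.

1. Keep your preparation through TET2/BGT protection, including an unmethylated spike-in from the start.
2. At the following bead cleanup, recover the DNA in only 6.6 µL. Should you end up with more, reduce the volume without discarding any sample.
3. Pipette in 13.4 µL formamide to reach about 67%. At roughly 0.6 °C of melting depression per percentage point, this more than offsets a five-degree drop.
4. Run 10 minutes at 80 °C, and have ice ready for the moment it ends.
5. Make up to 100 µL with the deamination reagents and incubate normally. Resist cutting back the formamide or washing it out, because APOBEC remains effective at the final 13.4%.
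6. Purify the deaminated DNA and copy it with a long-range, uracil-tolerant enzyme such as KOD One.
7. Deplete small products using ProNex beads at 0.82–0.9 volumes.

Start with 10 ng portions of one adult sample, giving old and new conditions the same number of cycles. The recipe has had little validation, so the gain in coral is uncertain. This check matters even more if your kit uses another enzyme formulation or deaminates in under 100 µL.

Look for higher library yield, then fewer duplicates and more CpGs after subsampling to the same depth. Total sequencing output can mislead you. Confirm that the spike-in reads as unmethylated, and check each larval extract's integrity, since this change cannot repair DNA that is already degraded.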